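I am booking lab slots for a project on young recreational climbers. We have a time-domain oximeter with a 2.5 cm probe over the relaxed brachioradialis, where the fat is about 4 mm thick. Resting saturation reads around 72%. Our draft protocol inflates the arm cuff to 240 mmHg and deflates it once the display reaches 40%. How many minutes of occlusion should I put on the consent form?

**Accepted answer:** Desaturation speed depends heavily on which instrument measures it. Setups like yours lose around 4 points a minute, despite their depth sensitivity, whereas some clinical continuous-wave monitors lose over twice that. Oxygen-consumption arithmetic can also exaggerate your rate.

Time equals the required drop divided by the rate, so (72 − 40)/4 gives eight minutes, assuming a straight line. I would specify a fixed three minutes instead and expect about 60%. These values are not well established across devices or in climbers, so pilot yours, confirming occlusion by loss of the finger pulse.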